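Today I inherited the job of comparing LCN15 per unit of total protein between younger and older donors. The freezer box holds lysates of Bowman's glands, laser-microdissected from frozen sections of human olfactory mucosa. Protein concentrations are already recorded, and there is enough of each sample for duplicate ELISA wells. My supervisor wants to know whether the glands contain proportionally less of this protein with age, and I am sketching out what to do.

Most people would run the ELISA and divide by total protein, and that is right here. I would worry about origin with cleft sponges, which probably pick up mostly respiratory mucus and make head-down lavage the better default. These glands were identified and cut out under a microscope, so their origin is settled.

I will check dilution linearity in the lysis buffer, mix ages across plates, and divide LCN15 in ng/mL by protein in µg/mL. Then I will compare the groups in ng/µg, using one value per donor.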